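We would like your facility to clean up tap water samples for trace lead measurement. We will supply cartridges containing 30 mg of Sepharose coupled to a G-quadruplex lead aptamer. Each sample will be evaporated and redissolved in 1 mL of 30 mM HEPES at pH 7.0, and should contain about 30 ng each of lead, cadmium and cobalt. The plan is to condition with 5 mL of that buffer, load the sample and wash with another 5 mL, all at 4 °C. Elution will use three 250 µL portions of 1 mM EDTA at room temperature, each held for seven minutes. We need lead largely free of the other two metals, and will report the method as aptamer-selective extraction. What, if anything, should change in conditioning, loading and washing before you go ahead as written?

We might first think of adding potassium, as is usual for folding G-quadruplexes. Here, though, lead itself occupies and stabilises the quadruplex, so potassium would compete with it. HEPES binds metals weakly, cold favours folding, and EDTA should release lead, so those choices can stay.

Capacity seems unlikely to limit us. We have 30 ng / 207 g/mol, or about 0.14 nmol of lead, and ordinary coupling densities should provide more aptamer than that.

The harder question is why cadmium and cobalt would leave. Washing with binding buffer assumes that only the folded pocket retains anything. But all three analytes are divalent cations, and immobilised DNA is a polyanion, on a support that may contribute binding sites of its own. With a pKa near 7.5, HEPES at pH 7.0 is roughly a quarter anionic, supplying only about 30 × 0.25 = 7.5 mM counterion. We could therefore be running a cation exchanger that holds all three metals through the wash and releases them together in EDTA.

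Calcium and magnesium from the tap water might suppress this, but their amounts will vary, and the wash contains none. We want a deliberate competitor for the backbone that fits the quadruplex channel poorly. Magnesium suits that role better than potassium or sodium, and its nitrate avoids appreciable lead complexation.

We should therefore add high-purity magnesium nitrate, starting at 5 mM, to the conditioning, loading and wash buffer, keeping it potassium-free and leaving volumes and temperatures unchanged. Before committing samples, we should run spiked tap water concentrate with and without magnesium, measuring all three metals in flow-through, wash and eluate. We should also run a cartridge carrying a non-quadruplex scrambled oligonucleotide, since lead can bind ordinary DNA preferentially, and use the term aptamer-selective only if that cartridge retains much less lead.

We can expect cleaner lead fractions with moderate confidence, although the best magnesium concentration remains uncertain.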